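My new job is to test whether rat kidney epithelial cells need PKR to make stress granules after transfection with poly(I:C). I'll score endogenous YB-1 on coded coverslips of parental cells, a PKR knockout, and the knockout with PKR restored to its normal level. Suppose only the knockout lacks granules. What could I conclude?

I'd be disabling a kinase and blaming it for whatever disappears. That goes wrong when the disabling agent also acts on another process behind the readout. The PKR inhibitor C16 is a case in point: an hour's pretreatment at 5 μM can wipe out arsenite granules despite full eIF2α phosphorylation, possibly because it displaces nuclear HuR and TIA-1 into the cytoplasm.

But that problem needs an action independent of the target. My cells receive no inhibitor, and restoring PKR alone would have restored the granules, which excludes an unrelated editing accident too. HuR staining would add nothing to this decision. I'll run the three lines as planned and, given that result, conclude that these granules require PKR.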